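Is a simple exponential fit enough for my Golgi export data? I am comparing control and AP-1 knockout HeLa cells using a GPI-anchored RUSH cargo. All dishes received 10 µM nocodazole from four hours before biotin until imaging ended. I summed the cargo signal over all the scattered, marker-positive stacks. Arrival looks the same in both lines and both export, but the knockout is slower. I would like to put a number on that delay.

Yes, go ahead with the fit. Golgi decay can hide a sorting defect when microtubule-dependent tubules carry cargo out by a bypass. Your cells were in nocodazole throughout, so that route is already suppressed and you can read the delay directly.

Fit F(t) = A·exp(−t/τ) + C from each cell's peak. Summarize τ within each independent experiment, then report τ(knockout)/τ(control) with its uncertainty. Describe the result as AP-1's effect on microtubule-independent export, since it does not give the proportion of traffic that AP-1 handles in untreated cells.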